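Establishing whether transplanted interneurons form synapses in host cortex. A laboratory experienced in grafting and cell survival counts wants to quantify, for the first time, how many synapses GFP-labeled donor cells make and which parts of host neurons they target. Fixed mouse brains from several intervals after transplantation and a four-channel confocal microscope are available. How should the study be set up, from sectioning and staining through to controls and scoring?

I would count GFP-positive, VGAT-positive boutons apposed to GABA-A receptor puncta as putative synapses. Try the γ2 subunit, since α1 varies with synapse type and maturity. Gephyrin is the customary marker, but it can miss cortical parvalbumin synapses more often on somata than on dendrites, so requiring it could understate somatic targeting.

Cut 40 µm sections, sample every sixth through the graft, and stain free-floating for GFP, VGAT and γ2, using 0.3% Triton and 48 hours in primaries. In adjacent series, use the fourth channel for NeuN (somata), MAP2 (dendrites) or ankyrin-G (axon initial segments). Pilot γ2 first, since heavily fixed tissue often needs citrate retrieval.

Image systematically sampled fields with a 60x or 63x oil objective, about 80 nm pixels and 0.25 µm steps, staying within evenly stained depths. Score blind in 3D with a fixed rule, such as a receptor punctum centered within 250 nm of the bouton edge, and exclude GFP-positive targets.

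Report synapses per volume and axon length, the fraction of boutons paired, and the share on each compartment, both for all contacts and for receptor-confirmed ones. Your survival counts can provide approximate synapses per donor cell. Aim for five or six mice per interval, treating each mouse as a replicate.

Host inhibitory boutons provide an internal positive control. Add ungrafted tissue, single stains for bleed-through, and shifted receptor images for chance pairing. Marker coverage at graft synapses is uncertain, so estimate missed synapses in each compartment, ideally by GFP immunoelectron microscopy on a subset. Proving function would require recordings in a new cohort, ideally with optogenetic stimulation of donor cells.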